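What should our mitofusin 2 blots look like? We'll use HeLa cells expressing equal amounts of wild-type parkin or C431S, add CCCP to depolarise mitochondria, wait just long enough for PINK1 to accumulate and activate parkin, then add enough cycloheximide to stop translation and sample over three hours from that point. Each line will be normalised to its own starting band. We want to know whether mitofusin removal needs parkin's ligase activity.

Endogenous parkin is the usual concern, but HeLa cells have essentially none. More interesting is your reliance on a single disabling substitution. Such changes can knock out a second process affecting the same measurement, exaggerating the first one's role. C431S, for example, also impairs repression of cyclin genes, so increased production can masquerade as blocked destruction.

That confusion requires new protein to be made during the measurement. With translation stopped, extra mRNA cannot replenish mitofusin, and your normalisation accounts for different starting amounts. You are watching the fate of existing molecules.

Expect mitofusin 2 to disappear quickly with wild type, perhaps with transient ubiquitinated bands above it, and to persist longer with C431S. Run the chase as designed, and read that difference as ligase-dependent turnover.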